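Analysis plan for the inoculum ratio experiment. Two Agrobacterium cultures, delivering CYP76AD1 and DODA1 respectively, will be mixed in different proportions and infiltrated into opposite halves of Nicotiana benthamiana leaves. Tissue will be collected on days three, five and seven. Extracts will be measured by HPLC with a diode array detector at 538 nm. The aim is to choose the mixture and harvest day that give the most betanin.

Reporting the largest 538 nm peak as betanin would probably optimize production of the wrong compound. Neither culture delivers a glucosyltransferase, so we expect mainly gomphrenin I, probably formed when a leaf enzyme glucosylates betanidin at position 6 instead of 5. Their spectra are too similar for assignment, and adding a mass detector would show m/z 551 for both.

Identification will therefore precede any ranking of treatments. We will run gomphrenin I and betanin standards on C18, beginning with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and require that they separate. Sample peaks will be assigned by retention time. Each standard will then be spiked in separately, and an assignment will stand only if the peak grows without splitting.

Controls will comprise uninfiltrated tissue and tissue also given a 5-O-glucosyltransferase, which should yield betanin. Because the expectation has limited support and proportions can vary, we will report each isomer separately for every harvest. If betanin proves minor, optimization will continue with that third enzyme included.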